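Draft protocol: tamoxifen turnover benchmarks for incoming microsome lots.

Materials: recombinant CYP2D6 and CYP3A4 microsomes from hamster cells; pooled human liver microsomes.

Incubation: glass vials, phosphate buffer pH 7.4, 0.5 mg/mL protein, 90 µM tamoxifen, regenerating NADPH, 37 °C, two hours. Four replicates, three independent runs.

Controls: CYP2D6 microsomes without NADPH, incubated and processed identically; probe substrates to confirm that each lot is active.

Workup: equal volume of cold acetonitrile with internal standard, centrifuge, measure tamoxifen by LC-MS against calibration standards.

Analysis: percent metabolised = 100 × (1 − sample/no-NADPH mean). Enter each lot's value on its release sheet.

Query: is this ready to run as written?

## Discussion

The calculation treats any shortfall from the no-NADPH mean as metabolism, so that reference must lose tamoxifen in the same nonmetabolic ways as each sample. Tamoxifen is very lipophilic and poorly soluble at pH 7.4. At 90 µM, much of it will be associated with membranes, and some may precipitate or stick to surfaces. Glass vials, acetonitrile and an internal standard reduce these problems, although a standard added at workup cannot correct all earlier losses.

For CYP2D6, the control uses the same microsomes and processing, so such losses should largely cancel. The same control, however, also serves as the denominator for CYP3A4 and human liver microsomes. Equal protein does not mean equal lipid content or drug recovery, especially between hamster cell membranes and human liver. Different incoming lots could also differ in this respect. Any recovery difference would be recorded as turnover, or could produce negative values.

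That bias matters because the true signal is probably small. A concentration of 90 µM is likely to approach or exceed saturation, and ten percent depletion requires 9 µM to be consumed. At 0.5 mg/mL over two hours, that means a sustained 150 pmol per minute per milligram, which some preparations may not reach, particularly as activity decays. A recovery difference of ten percent could thus equal or exceed the metabolism. Replication would only make the biased value more precise, and probe substrates establish that a lot is active without validating its tamoxifen figure.

The protocol is not ready as written, because there is a substantial risk that release values will reflect recovery as much as enzyme activity. Give every lot its own identically processed no-NADPH control and use that as its denominator. Also measure N-desmethyltamoxifen and 4-hydroxytamoxifen in the same LC-MS run, accepting a depletion value only when product formation supports it.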